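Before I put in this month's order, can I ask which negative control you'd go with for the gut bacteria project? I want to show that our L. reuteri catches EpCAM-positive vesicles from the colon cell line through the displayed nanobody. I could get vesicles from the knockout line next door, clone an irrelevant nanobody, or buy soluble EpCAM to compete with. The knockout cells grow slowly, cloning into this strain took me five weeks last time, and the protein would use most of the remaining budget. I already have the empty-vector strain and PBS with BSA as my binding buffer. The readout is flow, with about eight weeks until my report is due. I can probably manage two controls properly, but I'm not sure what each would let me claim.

I'd use the knockout vesicles and your empty-vector strain, and skip the protein this month. Ask next door for cells or conditioned medium today, since slow growth is your main constraint.

Empty vector shows that capture needs your display construct, and knockout vesicles show that it needs EpCAM. Testing both strains with both vesicle types supports the claim of EpCAM-dependent capture by the nanobody-displaying strain. An irrelevant nanobody would exclude stickiness from displaying any nanobody, but five weeks of cloning leaves little room for repeats. Soluble EpCAM competition would most directly implicate the binding site, though multivalent vesicles can be hard to compete off.

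Ideally, use the knockout's own parental line for the positive vesicles. Prepare and label both identically, match by particle count, and confirm EpCAM loss by blot. Freeze single-use aliquots by week four, then run three independent days in your PBS with BSA, including a dye-only mock prep if you stain the vesicles.

Pilot both preps on the empty-vector strain early, because knockout vesicles can differ in stickiness. If they do, compare strains within each prep rather than subtracting one prep from the other. Vesicle glycans may bind bacterial lectins, which BSA won't block, so add some inexpensive methyl-α-D-mannopyranoside to your order and try it at 50 mM if either prep is sticky. It may not suit your strain, so keep it in the buffer only if background falls and capture holds. If the backgrounds still differ badly, or you have too little material by week four, buy the EpCAM then and preincubate the bacteria with it in small volumes to make it last.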